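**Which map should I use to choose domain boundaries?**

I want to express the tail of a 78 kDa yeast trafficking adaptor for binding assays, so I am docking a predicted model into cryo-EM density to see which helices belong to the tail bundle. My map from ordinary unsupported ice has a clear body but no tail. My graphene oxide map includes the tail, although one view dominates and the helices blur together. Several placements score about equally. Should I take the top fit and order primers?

**Best answer**

Hold the primers, because directional blur can favor a wrong fit. You need more views of the whole adaptor, and your tailless dataset may contain them. Its map reflects only the majority of particles.

Compare similar averages from both grids so you can recognize the tail. Reload the whole unsupported stack, discarded particles too, and exclude the heavily populated tailless classes. Now rerun 2D classification with more classes, repeating until you stop finding new complete views. Retain those with secondary structure and a tail, however few particles they hold. A 3D classification may leave the two forms mixed.

This has been demonstrated only narrowly, so count what you recover and check that its orientations complement the graphene oxide set. If so, pool them, remove duplicates and refine, adding untilted data if numbers are low. Select more strictly if the tail weakens. If you gain no views, test tilting at 30–35°, which costs signal but can help.

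Redock once directional resolution is reasonably even and the helix count agrees with prediction. Then choose your boundaries.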